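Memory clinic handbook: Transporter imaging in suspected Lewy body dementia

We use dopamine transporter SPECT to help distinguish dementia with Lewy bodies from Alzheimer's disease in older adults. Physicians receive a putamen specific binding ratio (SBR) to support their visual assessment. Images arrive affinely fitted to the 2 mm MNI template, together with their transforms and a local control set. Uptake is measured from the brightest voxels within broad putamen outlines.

1. Find each scan's volume magnification, DET = |det(A[:3,:3])|. A must run from patient millimeters to template millimeters, so that small heads score highest. Investigate values far outside 0.9 to 2.0.
2. **Select the brightest round(1250 × DET^0.6) voxels on each side.** This step matters most. The striatum scales as roughly intracranial volume^0.4, leaving its fitted size proportional to DET^0.6. An unchanging count would read only the peak of a small-headed patient's magnified putamen, making mild loss look like the preserved binding expected in Alzheimer's disease.
3. Check that the outlines have plenty of spare capacity, because a DET of 2.0 requires nearly 1,900 voxels.
4. Report (selected mean / reference uptake) − 1, using the weaker side so that one-sided loss counts.
5. Process controls identically and reset the limits, since fixed-count limits will be too high.
6. Verify that control values cluster more tightly and track DET less closely. Benefit for dementia diagnosis specifically is unproven, so also compare classifications with clinical follow-up.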